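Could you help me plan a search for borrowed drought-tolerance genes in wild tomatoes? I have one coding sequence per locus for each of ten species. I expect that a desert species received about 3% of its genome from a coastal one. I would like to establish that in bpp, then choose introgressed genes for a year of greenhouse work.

Most people would fit donor, recipient and one relative, then start picking genes. But with single sequences, decisive support for weak introgression can disappear when species or other gene-flow events are added. That is known from Drosophila coding data, so check your tomatoes too.

Fit three, about five and all ten species, running the larger sets with and without other major events. This check, not yet compared with others, exposes conflicts without settling them. If verdicts differ, call the event unresolved. Commit the greenhouse year only if support holds in every fit.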